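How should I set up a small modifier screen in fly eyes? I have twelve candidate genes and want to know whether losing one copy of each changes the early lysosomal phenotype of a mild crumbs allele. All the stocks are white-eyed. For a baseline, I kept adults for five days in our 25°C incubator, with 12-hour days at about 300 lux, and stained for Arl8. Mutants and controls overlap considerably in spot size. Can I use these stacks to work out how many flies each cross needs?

**Best answer:** Repeat the baseline at 2,100–2,500 lux before calculating anything. The enlargement you hope to modify requires light, probably because rhodopsin turnover supplies the load on the lysosomes. At 300 lux there may be nothing to suppress, however many flies you dissect.

1. Rear the flies on food containing carotenoids. Give adults five days at 25°C, with 12 hours at the new brightness, metered at the vials, and 12 hours of darkness. The mild allele tolerates ten days of this. Keep the nights, since continuous light makes controls form clusters too.
2. Dissect about six hours after lights-on, handling the genotypes together.
3. Inspect the controls for rows of Arl8 compartments near the rhabdomere bases. Missing rows with few clusters suggest dim lamps. Frequent large clusters suggest overexposure or a night-time leak. Adjust accordingly.
4. Verify with phalloidin that mutant rhabdomeres are intact.
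5. Outline longitudinal ommatidia in a channel other than Arl8, using slices at least 1 µm apart. Detect spots at least five standard deviations above the region's mean.
6. Average size and intensity per stack, then divide by that experiment's control mean. Ignore spot number and aspect ratio, which do not separate these genotypes.
7. Confirm that the increase disappears in siblings kept dark or reared without carotenoids.

Base your sample size on the variation between flies in this new baseline, because stacks from one retina are not independent.

The settings come from one laboratory and one allele, and failure in dim light is inferred, so include your old shelf in the pilot. Check the rhabdomeres of every new combination as well. Some other mutants degenerate within ten days at 1,200–2,000 lux despite dark nights. If a cross shows damage, shorten or dim the exposure for it and its comparison groups.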